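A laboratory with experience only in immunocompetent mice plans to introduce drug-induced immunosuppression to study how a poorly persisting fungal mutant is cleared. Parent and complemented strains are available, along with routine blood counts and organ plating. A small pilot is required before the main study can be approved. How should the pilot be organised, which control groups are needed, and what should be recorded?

I would use the pilot to show that suppression is reliable and tolerable, and to find informative harvest times. Use one published regimen and your established inoculum and route. For neutropenia, a common choice is cyclophosphamide at 150 mg/kg intraperitoneally four days and one day before infection. Corticosteroids suit questions about macrophage function better.

1. Start with three to five uninfected mice each on drug and vehicle. Count neutrophils at baseline, on the intended infection day and through recovery, since studies beyond about three days usually need repeat dosing.
2. Infect suppressed mice with parent, mutant or complemented strain, and vehicle-treated mice with parent or mutant. Keep a suppressed, mock-infected group to reveal toxicity and opportunistic infection.
3. Harvest about three mice per group at two hours, one day and three days. The first harvest separates poor delivery from rapid clearance.
4. Record drug doses, plated inoculum counts, differential blood counts, organ weights, CFU per organ, detection limits, daily weights, day and night core temperatures, clinical scores and early removals. Randomise allocation and count plates blind.

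Compare the strains' growth at 36, 37, 38 and 39°C too. Mice approach 38°C nightly and cyclophosphamide can cool them, which may rescue a heat-sensitive mutant independently of immunity. If you find both cooling and heat sensitivity, plan a treated group warmed to control temperatures, or targeted depletion that leaves temperature unchanged.

Agree humane endpoints, sterile housing and cytotoxic waste handling with the veterinarian beforehand. Check animals at least twice daily, and infect a few with the parent first, because the usual inoculum may need reducing tenfold or more.

Proceed if neutropenia holds and controls reach the final harvest, using the observed variability to size the main study.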